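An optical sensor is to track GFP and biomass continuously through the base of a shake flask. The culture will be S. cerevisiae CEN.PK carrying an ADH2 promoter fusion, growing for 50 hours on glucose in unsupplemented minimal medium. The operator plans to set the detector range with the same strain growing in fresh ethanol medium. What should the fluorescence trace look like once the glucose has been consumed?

**Expected trace:** Fluorescence per unit biomass stays low. Although ADH2 is strong on fresh ethanol, it gives around thirtyfold less when CEN.PK consumes its own ethanol after a minimal glucose batch. The range-setting culture therefore overstates the signal, and a low trace need not indicate a sensor fault. The cause of the weak expression is not established.

**Check:** Run the strain on 20 g/L glucose and on 2% v/v ethanol in matching flasks and base medium, with SSA1-GFP and GFP-free controls. Read the ethanol flasks at mid-log and the glucose flasks at 24 and 48 hours, verifying that glucose is gone. Strong ADH2 expression only on supplied ethanol confirms the gap. If both are dim, examine the construct, buffer and medium.

**Action:** Choose the promoter from traces in the production medium, using glucose and ethanol assays to mark the diauxic shift. Retain ADH2 if staying off on glucose outweighs strength. Otherwise, compare SSA1 and HXT7 for a one-day run, and start with SSA1 for this two-day run.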